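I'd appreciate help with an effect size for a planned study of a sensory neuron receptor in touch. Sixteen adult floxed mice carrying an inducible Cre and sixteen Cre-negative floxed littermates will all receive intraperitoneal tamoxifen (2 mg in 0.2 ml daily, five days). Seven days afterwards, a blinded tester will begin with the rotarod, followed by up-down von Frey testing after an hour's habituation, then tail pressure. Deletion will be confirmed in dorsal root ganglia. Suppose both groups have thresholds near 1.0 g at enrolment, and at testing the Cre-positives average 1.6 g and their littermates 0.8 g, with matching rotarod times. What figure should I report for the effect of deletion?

Two comparisons are available. The Cre-positive mice rose by 0.6 g from enrolment, and they finished 0.8 g above their littermates. The first mixes deletion with everything else that happened between the tests, while the second uses the littermates to estimate what would have happened without deletion.

Tamoxifen is the main candidate for such a shared influence. Seven days after the last dose, residual drug or irritation from the injections could still affect sensitivity, and might contribute to the controls' fall from 1.0 to 0.8 g. However, both groups receive the same course, so that effect is accounted for in the comparison. To create the gap, tamoxifen would have to act very differently in the two sets of littermates for reasons unrelated to deletion. Activated Cre could in principle provide such a difference, but it would have to double the threshold by itself, and nothing here suggests toxicity on that scale.

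Impaired movement could also raise a withdrawal threshold without altering sensation. Matching rotarod times make a deficit large enough to double it unlikely. Both groups also have the same exercise and an hour to settle, and tail pressure comes afterwards, so the testing order should not bias the result.

The figure to report is a 0.8 g increase in withdrawal threshold relative to tamoxifen-treated Cre-negative littermates, 1.6 versus 0.8 g, indicating reduced mechanical sensitivity. The difference in changes from baseline agrees, since 0.6 minus negative 0.2 is also 0.8 g. Because von Frey filaments are spaced roughly logarithmically, it is useful to describe this as a twofold increase as well. A confidence interval or standardised effect size will need the spread of the individual thresholds, preferably on the log scale.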